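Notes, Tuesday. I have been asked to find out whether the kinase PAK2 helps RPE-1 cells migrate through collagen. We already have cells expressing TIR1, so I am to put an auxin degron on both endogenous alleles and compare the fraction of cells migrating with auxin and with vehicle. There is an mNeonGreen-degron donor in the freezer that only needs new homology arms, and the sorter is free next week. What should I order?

The answer rests entirely on the gap between vehicle and auxin, so the vehicle cells need a fully working kinase. A fluorescent fusion could weaken it enough that migration has already dropped before I add anything. I would see the green vanish, find no difference and wrongly call PAK2 dispensable.

I have no need to image the kinase, so I will order a donor with just a linker, a minimal degron and HA. That means sorting on transient fluorescent Cas9, cloning and genotyping. Depletion gets checked by an HA immunoblot time course.

Small tags can hurt too, and the evidence blaming size is thin, so the untagged TIR1 parent goes into the same collagen assay. I will run both lines with and without auxin in at least three biological replicates. With P for untreated parent, V for tagged vehicle and I for tagged auxin, I want 1 − V/P near zero and no auxin response in the parent. Then 1 − I/V is my effect. If V is low and I matches it, I move the tag.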